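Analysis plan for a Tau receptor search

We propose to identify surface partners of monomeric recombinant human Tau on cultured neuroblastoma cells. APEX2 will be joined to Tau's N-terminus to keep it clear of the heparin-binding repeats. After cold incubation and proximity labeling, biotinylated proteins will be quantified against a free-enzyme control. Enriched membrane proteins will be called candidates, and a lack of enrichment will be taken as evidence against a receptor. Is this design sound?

The usual approach places the tag far from the known binding region and goes straight to enrichment, which assumes without testing that the bait still binds. On SH-SY5Y neuroblastoma cells, N-terminal APEX2 can abolish the binding of monomeric Tau. A free-enzyme control alone cannot distinguish that failure from an absence of receptors. The plan will therefore be amended as follows.

The bait will carry APEX2 at the C-terminus, where it permits efficient, dose-dependent binding to SH-SY5Y cells. This choice holds whether the N-terminal failure comes from masking, a conformational change or a defective preparation, a question that remains open. Another cell line or linker could change the outcome, so we will qualify our own bait on the cells to be screened.

1. Parallel cultures will receive the fusion, untagged Tau or free APEX2 at matched concentrations of about 200 nM. One culture will receive no protein.
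2. All cultures will be held at 4 °C for 30 minutes, washed cold and lysed.
3. Lysates will be blotted for Tau and APEX2 beside samples of each input. Retention will be judged relative to input, allowing for any signal in untreated cells.
4. If the fusion is retained much less than untagged Tau, we will examine its integrity, then relocate the tag or use a smaller one, and repeat the test.
5. If neither Tau protein is retained, we will run the assay on cells known to bind Tau. We will make no claim that our cells lack binding sites unless that control works.

In the screen itself, cells will be washed cold three times between binding and labeling, with free APEX2 processed in parallel. Enriched proteins will be reported as candidates near the fusion. Missing proteins will not be ruled out, since the fusion may not preserve Tau's affinity or full set of partners.

We will commit samples to mass spectrometry only when the fusion binds comparably to untagged Tau and above free APEX2.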